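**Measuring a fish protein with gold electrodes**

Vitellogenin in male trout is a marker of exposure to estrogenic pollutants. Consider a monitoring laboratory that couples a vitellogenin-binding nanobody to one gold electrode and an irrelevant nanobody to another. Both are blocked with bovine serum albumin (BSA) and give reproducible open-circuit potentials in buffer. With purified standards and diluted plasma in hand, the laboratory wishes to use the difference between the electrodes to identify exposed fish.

A steady potential in buffer says little about how an electrode will behave in protein. Despite BSA blocking, the control's potential may climb after contact with proteins it does not recognize. This can happen even when they rinse off, so measurements of retained mass also miss it. Subtracting the climb exaggerates binding that lowers the potential and conceals binding that raises it. With specific signals on the order of ten millivolts, an error of a few millivolts is substantial.

The remedy is to condition every electrode before use, and the second step below is the essential one.

1. Couple the nanobodies in buffer containing 0.1% BSA. Wash with that buffer and then with 1× PBS.
2. **Hold both sensing and control electrodes overnight at 4 °C in 1× PBS containing 10 nM lysozyme**, about 0.14 µg/mL.
3. Wash with 1× PBS and leave in blank sample buffer for 15 minutes at room temperature.
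4. Wash with 0.001× PBS and measure the baseline in it.
5. Apply each sample for 15 minutes at physiological ionic strength, then repeat the dilute wash and reading.

To verify the treatment, expose spare controls, with and without conditioning, to all the standards and to vitellogenin-free plasma. The conditioned ones should vary no more than blanks do. Inspect unsubtracted shifts to establish that the sensing electrode still binds its target and supplies the concentration dependence. Test it with unrelated proteins too, since different nanobody coatings can move in opposite directions. A sample counts as positive when it lies more than three standard deviations from the mean of protein-exposed controls, in the direction of binding.

The mechanism is unknown, few surfaces have been examined, and complex samples may still disturb a control. Lysozyme is positively charged and may associate with acidic analytes. If it interferes, screen other dilute proteins for one that steadies the control and preserves binding. Controls that already pass the protein challenge need no conditioning.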